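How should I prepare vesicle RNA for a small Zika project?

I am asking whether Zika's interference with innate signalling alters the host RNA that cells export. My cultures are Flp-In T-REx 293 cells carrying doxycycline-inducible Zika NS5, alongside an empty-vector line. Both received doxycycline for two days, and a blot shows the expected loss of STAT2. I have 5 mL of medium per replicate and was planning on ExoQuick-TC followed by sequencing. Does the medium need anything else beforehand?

The deciding detail is that your cells express NS5 alone. It is a nonstructural protein, and without capsid, prM, envelope protein or a viral genome, the line cannot assemble Zika particles. Your planned preparation is suitable.

The answer would change for medium from a flavivirus infection. There, virions end up in the vesicle pellet, take a share of the sequencing and may bring host RNA that looks like vesicle cargo. Warming the medium to 56°C in the presence of RNase A can deal with that, because virions give way more easily than vesicles. Here there are no virions for it to act on, and since it may cost some cargo, you should leave it out.

Start by spinning the medium for 15 minutes at 3,000 × g to clear cell debris. Transfer the same volume from every replicate, add the recommended amount of ExoQuick-TC and leave the tubes in the refrigerator overnight. Collect the pellets as the manual describes, take off the remaining liquid and add RNA lysis reagent. Choose an extraction that retains the RNA sizes you care about, and prepare libraries from both lines side by side. Keep one parallel pellet per line unlysed so that you can check particle appearance and CD9 or CD63.

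For the analysis, compare the induced NS5 line with the doxycycline-treated empty-vector line, which accounts for the drug. Add the construct to your mapping reference, since some transgene message may be exported like other cellular transcripts. Such reads would not indicate virus. Check that viability is similar in the two lines, and remember that the pellet contains several kinds of vesicle along with some other material, so avoid calling the results exosome-specific.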